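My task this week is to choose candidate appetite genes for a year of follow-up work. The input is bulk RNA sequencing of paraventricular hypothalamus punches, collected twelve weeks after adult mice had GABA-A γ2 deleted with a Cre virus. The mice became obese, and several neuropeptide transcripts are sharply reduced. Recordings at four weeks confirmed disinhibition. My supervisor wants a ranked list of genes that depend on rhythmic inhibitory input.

Those transcripts could be low because the cells making them are gone. This deletion can pass validation at four weeks yet kill neurons by eight to twelve. Before ranking anything, I need cleaved caspase-3 staining and reporter-independent neuron counts through week twelve, alongside Cre-injected wild types. If neurons are missing, I cannot separate regulation from lesion in these punches. To find rhythm-dependent genes, I will request tissue from mice whose γ2 was replaced in adulthood with a constantly expressed copy, with steady protein, preserved inhibition and endpoint survival confirmed.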